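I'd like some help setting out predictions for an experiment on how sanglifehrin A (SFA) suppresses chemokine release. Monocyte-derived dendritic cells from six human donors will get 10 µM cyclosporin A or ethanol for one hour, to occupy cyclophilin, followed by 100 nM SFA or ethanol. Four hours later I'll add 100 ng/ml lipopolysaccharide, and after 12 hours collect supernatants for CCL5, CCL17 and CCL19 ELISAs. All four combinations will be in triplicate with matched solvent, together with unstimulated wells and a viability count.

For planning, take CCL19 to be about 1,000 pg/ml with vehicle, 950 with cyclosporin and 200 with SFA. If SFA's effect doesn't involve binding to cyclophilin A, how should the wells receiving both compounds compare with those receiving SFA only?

Let's go through what else our additions do. Ethanol is matched across wells, but cyclosporin does more than occupy cyclophilin: the complex inhibits calcineurin, so it could lower chemokines itself and conceal a rescue. To do that, it would have to pull CCL19 most of the way down to 200 pg/ml. Alone it gives 950, so a rescue has plenty of room to show. We need to make the same comparison separately for CCL5 and CCL17.

Cyclosporin also inhibits efflux pumps and can displace SFA from cyclophilin, both of which could raise free SFA inside the cells. That might deepen suppression somewhat, but with 80% already lost, it would leave us with the same reading of no rescue. The viability count covers combined toxicity.

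Finally, we should consider how good the competition is. SFA binds cyclophilin A more tightly than cyclosporin does, but a hundredfold excess with an hour's head start should displace a substantial share. Incomplete blockade would weaken an inference drawn from no rescue, without changing the prediction under your hypothesis. Cyclosporin also occupies other cyclophilins, so a rescue would not single out cyclophilin A.

If SFA acts independently of cyclophilin binding, we expect the combined wells to look essentially like SFA alone. The arithmetic is 200 × 0.95, or about 190 pg/ml, indistinguishable from 200 and still about 80% below the cyclosporin-only wells. If binding were required and effectively blocked, CCL19 would instead climb towards 950 pg/ml.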